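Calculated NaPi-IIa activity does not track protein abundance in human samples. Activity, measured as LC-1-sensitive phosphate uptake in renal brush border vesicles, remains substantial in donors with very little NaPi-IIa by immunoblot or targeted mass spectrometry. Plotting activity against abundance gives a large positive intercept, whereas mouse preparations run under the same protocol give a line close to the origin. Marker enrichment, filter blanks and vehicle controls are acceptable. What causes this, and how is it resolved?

LC-1, although described as a NaPi-IIa inhibitor, also blocks NaPi-IIb and NaPi-IIc. Their activity, probably mostly NaPi-IIc, is substantial in human vesicles and is the likeliest cause of your intercept. They contribute almost nothing in mice, so that line passes near the origin.

Measure NaPi-IIa with a selective inhibitor such as BAY-767. PF-06869206 is an option if you confirm its selectivity against the individually expressed human transporters at your working concentration, pH and phosphate level.

- Titrate BAY-767 and LC-1 in your vesicles from 1 nM to 100 µM, their solubility limit. Look for plateaus, since incomplete block by BAY-767 understates NaPi-IIa, while cross-inhibition overstates it.
- Split each preparation among vehicle, BAY-767 and LC-1, with 1% DMSO throughout. Measure 10-second uptake and subtract KCl from NaCl values, giving V, S and P respectively.
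- Calculate NaPi-IIa as V − S and NaPi-IIb/c as S − P. P is non-SLC34 transport. In mice, S and P should nearly coincide.

Replot V − S against abundance, and the intercept should shrink towards zero. If it persists, add NaPi-IIc and PiT-2 to the mass spectrometry panel and see whether either accounts for the excess. Also measure sodium-dependent glucose uptake with each inhibitor, as a fall suggests gradient dissipation or vesicle damage, which vehicle controls would miss. Underestimated abundance is less likely because two methods agree, although peptides from different regions of the protein would check for degradation.

If you have only LC-1, report the measurement as total SLC34 activity. Avoid simply subtracting the intercept, since the extra component probably varies between donors.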